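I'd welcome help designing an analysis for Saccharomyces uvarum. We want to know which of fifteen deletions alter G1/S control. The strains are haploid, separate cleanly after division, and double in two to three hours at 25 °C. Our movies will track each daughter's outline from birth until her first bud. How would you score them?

Your strains differ in growth rate, which would leak into any score based on volume added. Groups unequal in such a side quantity look unequal in the property under study. Merged habitat maps do this: their cover scores sink where the sources conflict, so species in poorly mapped places seem to avoid most vegetation. Your slowest strains might likewise seem to lack a G1/S inhibitor, or have true delays concealed.

In S. cerevisiae, size-matched daughters keep nearly constant G1 times as growth slows, while their gain shrinks. That is known only for doubling times of 86–124 minutes, so both your species and your range need checking. Grow wild type on carbon sources covering that range, and overlay the plots of duration against birth size. If they agree, score each deletion by its difference from wild type in median G1 minutes, averaged over ten shared birth-size bins.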